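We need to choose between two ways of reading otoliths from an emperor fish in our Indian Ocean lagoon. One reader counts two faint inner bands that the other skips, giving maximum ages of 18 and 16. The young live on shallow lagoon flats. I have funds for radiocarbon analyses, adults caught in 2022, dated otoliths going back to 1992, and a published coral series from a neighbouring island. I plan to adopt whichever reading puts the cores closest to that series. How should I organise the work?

Surface-water Δ14C has fallen so gradually since about 1980 that a few per mil in a reference amounts to years of age. For cores that match a reference, the age error is approximately −(reference value − local known-age value) / |slope|. A coral just 5‰ above your fish, falling 2.3‰ a year, would favour the reader who skips those bands even if both are annual. Neither a tight fit nor the colony's surroundings reveals such an offset, so spend your first funds on the archive.

1. Pick 25 to 30 otoliths covering your three decades and several sites. Take age-0 otoliths whole. From adults, mill about 0.2 mm off the ridges beside the sulcus, where the capture date tells you when the material formed.
2. Assign each sample its formation midpoint. Fit Δ14C against date, with 95% prediction intervals. A total width near 13‰ is achievable.
3. Look up why and when the coral was sampled, and compare its slope and height with your line where they overlap. Let your own line judge the readers.
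4. Free each adult core by milling and cleaning a channel around it. Under each reading, its date is 2022 − count + spawning time as a fraction of the year + half the years of growth sampled.
5. For each reading, total the squared residuals from your line. Do the same after adding and subtracting one, two and three years. Prefer the reading whose minimum falls at zero.

Neighbouring shifts can be almost indistinguishable, so a minimum between the two readings may leave the dispute open. Make sure your reference fish represent the nursery flats by checking that the juveniles agree with the adult edges. Evidence for this approach comes from only a few shallow-reef species in one region, so borrow no correction from elsewhere.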